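# Local sequence outweighs distance in setting the order of JNK1 phosphorylation on c-JUN

When you engineer phosphorylation order in a JNK1 substrate, you might expect the sites nearest the docking motif (D-motif) to go first, because tethering raises their effective concentration. In the c-JUN transactivation domain, the fast sites stay ahead even when they are farther away. S63 and S73 normally outpace T91 and T93, and they still do when the two segments trade places. Moving the D-motif closer to the threonines does not speed them up.

The reason is that, downstream of the D-motif, local sequence sets the order, with little contribution from distance. Exchanging serines and threonines in place substantially changes the rates, but it gives a mixed order in which a threonine is fastest. JNK1 appears to prefer serine, yet serine is not always faster, which suggests that the flanking residues also contribute.

Position matters chiefly through orientation, since sites upstream (N-terminal) of the D-motif are strongly suppressed. Place your sites downstream, where they are phosphorylated much faster, although this does not make the slow threonines fast.

To change which position goes first, move each acceptor together with its flanks. In c-JUN, this makes the distant pair the faster pair, at the cost of slightly slowing S63.

These effects hold for purified human c-JUN residues 1–151 with JNK1 at 20 °C. Whether they extend to other JNK1 substrates, much shorter or longer spacings, or rearranged constructs in cells isn't established. The usual attention to spacing is still right for ERK2 acting on Elk-1, where position relative to the docking motifs governs the rates.

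Results on sequence versus position differ between labs, so check your own substrate before committing to a design. Run a kinase time course on the original and a segment-swapped version, keeping all sites downstream of the D-motif and following each by NMR or with validated phosphosite antibodies.

If the check points to sequence and you are building sites from scratch, first try matched flanks with serine at the early site and threonine at the late one, then exchange only the acceptors to reverse the order. That this design works isn't established, and spacing could matter once the flanks match, so give each version its own time course.

For an existing substrate, let the segment swap decide. If the order follows the sequence, design by moving whole segments. If it follows position, tune the spacing. If the result is intermediate, vary both.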